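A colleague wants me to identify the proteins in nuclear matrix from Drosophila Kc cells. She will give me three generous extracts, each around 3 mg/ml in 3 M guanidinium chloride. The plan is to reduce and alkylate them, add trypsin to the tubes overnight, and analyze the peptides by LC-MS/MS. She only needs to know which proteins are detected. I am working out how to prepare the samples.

Plenty of fly matrix protein and a qualitative question make me wonder whether I can leave the guanidinium alone. I could if these were headed for a Laemmli gel. There, extracts at about 3 M form an aggregate with dodecyl sulfate, yet with an early flush of the wells and a buffer change, enough protein enters for reproducible in-gel identification.

But my trypsin goes into the tubes. No gel will separate the protein from the salt before the enzyme meets it, and 3 M guanidinium inhibits trypsin. Starting with lots of protein does nothing to fix that. The ordinary advice to dilute or remove it applies.

I have enough concentration to dilute. After reduction and alkylation, I will add nine volumes of 50 mM ammonium bicarbonate, bringing guanidinium to about 0.3 M and protein to about 0.3 mg/ml. Then I will add trypsin at 1:50 by mass and incubate overnight at 37 °C. In the morning I will acidify, desalt the peptides on C18, and submit them as usual.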